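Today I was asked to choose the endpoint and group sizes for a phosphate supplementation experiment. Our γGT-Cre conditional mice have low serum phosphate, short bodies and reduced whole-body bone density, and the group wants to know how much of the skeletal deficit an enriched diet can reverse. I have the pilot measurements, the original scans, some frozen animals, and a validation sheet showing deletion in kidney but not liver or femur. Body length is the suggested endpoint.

Sizing the experiment on body length assumes that the deficit comes from the kidney. I nearly accepted the femur as proof, but this Cre can act in the spine and leave long bones untouched. Phosphate will not undo congenital vertebral fusion, so I could overestimate the recoverable deficit and mistake a successful treatment for a failure.

Before calculating, I will test vertebrae and spinal cord separately for excision in several frozen mutants, with muscle to catch germline deletion. I will also compare spine radiographs and newborn tails between genotypes. The precedent is slim, so I need to see what our allele does.

If the spine is positive, I will make femoral length or density primary, provided it shows a pilot deficit, and follow minerals and hormones too. Body length and whole-body density will be secondary and labeled as potentially confounded.

For 80% power at two-sided 5% significance, I need roughly 16 × (SD/Δ)² mice per group. Both the standard deviation, SD, and the improvement worth detecting, Δ, must then refer to the femur.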